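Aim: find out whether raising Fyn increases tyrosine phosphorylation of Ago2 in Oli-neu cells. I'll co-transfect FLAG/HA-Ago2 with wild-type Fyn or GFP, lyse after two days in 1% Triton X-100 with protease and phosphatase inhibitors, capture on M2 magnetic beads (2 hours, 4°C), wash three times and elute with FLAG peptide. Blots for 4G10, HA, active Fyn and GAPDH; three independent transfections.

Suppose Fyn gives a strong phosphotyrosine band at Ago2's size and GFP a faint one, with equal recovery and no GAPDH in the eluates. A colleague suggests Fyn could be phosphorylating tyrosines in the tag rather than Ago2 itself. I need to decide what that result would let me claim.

The comparison itself is sound. Equal recovery means the stronger band reflects more phosphotyrosine per unit of captured protein. Peptide elution and the absence of GAPDH argue against general carryover, and Fyn, at about 59 kDa, runs well clear of Ago2 at about 100 kDa.

The tag does contain tyrosines, one in FLAG and three in HA, and 4G10 does not report which residue it binds. To overturn the interpretation, though, the tag would have to carry essentially the whole increase while Ago2 itself stayed unchanged. A minor contribution would only alter the size of the effect.

That looks unlikely. The tag residues are exposed, but they are not particularly good matches to the Src-family preference for a hydrophobic residue just before the tyrosine and an acidic residue or glycine just after it. Ago2 has roughly thirty tyrosines of its own, including established phosphorylation sites such as Tyr393. The FLAG tyrosine is also central to the M2 epitope, so molecules modified there should be captured poorly. Likewise, extensive phosphorylation of HA would be expected to weaken the HA signal, which is unchanged. That last point would not reveal modification of a small fraction, but nothing here favours the tag over a protein already known to be tyrosine phosphorylated. The suggestion is not a reason to withhold the conclusion or redesign the experiment.

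I will quantify 4G10 relative to HA in each eluate, compare Fyn with GFP across the three transfections, and show the active Fyn blot alongside. The wording should match what was measured in cells, where Fyn could act directly or through another kinase.

If the difference holds across the replicates, I can claim that raising Fyn increases tyrosine phosphorylation of FLAG/HA-tagged Ago2 in Oli-neu cells.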